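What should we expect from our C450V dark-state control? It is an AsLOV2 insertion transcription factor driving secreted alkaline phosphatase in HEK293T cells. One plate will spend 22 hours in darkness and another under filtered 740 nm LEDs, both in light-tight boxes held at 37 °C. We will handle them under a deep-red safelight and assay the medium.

A point mutant is standing in for no response over a long exposure, which is when a little surviving activity can build into a large effect. Under overnight blue light, C450V can still change expression about twentyfold, and Q513L is a better first choice. Not every lab finds this, so blue-light users should test their own constructs.

Any such switching, though, has to begin with the flavin absorbing light. The resting flavin absorbs blue and near-ultraviolet wavelengths, and essentially nothing at 740 nm. Your plates receive nothing that could start the process.

Expect the same output from both, giving a dark/light ratio near one. Keep C450V and run the experiment as planned.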